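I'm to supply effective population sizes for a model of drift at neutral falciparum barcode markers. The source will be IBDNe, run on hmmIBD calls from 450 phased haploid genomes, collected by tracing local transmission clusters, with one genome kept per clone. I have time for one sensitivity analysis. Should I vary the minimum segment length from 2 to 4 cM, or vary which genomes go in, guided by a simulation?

Tracing clusters means sampling along family lines. Very close pairs contribute a great deal of sharing, and a model can absorb it by altering a part of the past to which it doesn't belong.

I'll probably have siblings left after collapsing clones. If they carve a false trough into the curve, I'll overstate drift, which is especially sensitive to the smallest sizes.

The known risk is a dip around 20 generations back, due partly to segments less than 1.5 generations old, even with a good caller. Those would pass a 4 cM cutoff, so the first option could reassure me falsely while spoiling the older estimates.

I'll vary the genomes. As other groups get mixed results, I'll first check whether removing those young segments changes the curve in a matched, smooth simulation. Lacking ages for real segments, I'll then prune at sharing fractions of 0.5, 0.35 and 0.25. This stand-in is unvalidated, so the simulation must also tell me when it starts inflating recent sizes. The modellers will get the broad trend, with any dip marked as a possible artifact.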